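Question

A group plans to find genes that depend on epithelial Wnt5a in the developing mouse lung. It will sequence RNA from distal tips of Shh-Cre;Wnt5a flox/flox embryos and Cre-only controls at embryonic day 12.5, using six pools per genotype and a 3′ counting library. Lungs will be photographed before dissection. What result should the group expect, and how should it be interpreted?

Model answer

The design equates having a treatment with being changed by it in every cell. Where coverage is patchy, the groups being compared overlap, and differences shrink. Fibroblasts sorted shortly after a mouse heart attack illustrate this: an activation reporter, probably slow to appear, leaves many activated cells in the supposedly inactive sample.

Here the mutant pools may contain cells that still make Wnt5a. Since it is secreted, even their deleted neighbours may go on responding. The group could see normal lungs and few changed genes, and wrongly decide that epithelial Wnt5a does nothing.

An early driver is no assurance against this. Shh-Cre can leave branching intact although Wnt5a deletion with Sox9-Cre, which starts later, disrupts it. Incomplete deletion is the probable explanation, but published experience is mixed and the group should test its own animals. It should probe within the floxed exon in day 12.5 tips, since 3′ counts may include deleted transcripts. Ideally it should add Sox9-Cre, also sampling day 13.5 and checking where deletion occurs. Without evidence of near-complete loss, a short gene list and normal branching describe only this genotype and stage, and cannot establish dispensability.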